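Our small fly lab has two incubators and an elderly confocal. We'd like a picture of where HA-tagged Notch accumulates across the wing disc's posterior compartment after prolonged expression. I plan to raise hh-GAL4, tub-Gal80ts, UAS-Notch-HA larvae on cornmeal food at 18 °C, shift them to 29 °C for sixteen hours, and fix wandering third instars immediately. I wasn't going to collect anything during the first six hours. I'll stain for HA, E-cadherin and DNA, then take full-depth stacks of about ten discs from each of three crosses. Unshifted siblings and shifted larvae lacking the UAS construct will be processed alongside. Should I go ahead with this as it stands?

The first thing to consider is whether sixteen hours gives you enough expression. Gal80ts repression lifts over several hours at 29 °C, and Notch then has to be made and trafficked. Even allowing six hours for that lag, you have about ten hours of production, which should be ample for HA staining and for the protein to reach the surface and endosomes. Early samples would show the order in which those pools fill, but you are asking where the protein has accumulated by the end, so skipping them costs you nothing.

Extra Notch can activate its own pathway and drive overgrowth, which could distort the tissue you want to map. Overnight induction allows only a division or so at this stage, however, so gross distortion is unlikely, and E-cadherin and DNA will show you any folding or dying cells. Overexpression may also load trafficking compartments more heavily than endogenous Notch would, but the expressed protein is your stated subject. Larvae wandering at fixation will already have been third instars at the shift, so staging should be reasonably consistent.

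Misleading signal is well covered. Unshifted siblings reveal leak at 18 °C, shifted larvae without the construct reveal antibody background and the effects of heat, and each disc carries its own anterior compartment for comparison. The hh-GAL4 boundary is normally sharp enough to recognise from HA alone.

An elderly confocal may lose some signal with depth, but a wing disc is only tens of micrometres thick, and the DNA channel will make serious attenuation apparent. Full stacks also let you separate the peripodial layer from the columnar epithelium. About thirty discs from three crosses is plenty to establish a reproducible pattern.

I see little risk of this design giving you a misleading picture, so go ahead as it stands.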